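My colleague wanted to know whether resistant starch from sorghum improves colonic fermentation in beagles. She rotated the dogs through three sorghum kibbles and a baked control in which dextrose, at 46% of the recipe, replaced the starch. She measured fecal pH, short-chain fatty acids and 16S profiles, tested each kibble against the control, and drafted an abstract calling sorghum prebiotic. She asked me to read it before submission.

Fecal measurements reflect how well a dog tolerates its food as well as what its bacteria ferment. A ration that is nearly half dextrose can produce diarrhea, probably osmotic, bringing high pH, scarce fatty acids and a shifted community. Beside that, almost any tolerated kibble looks prebiotic, and every test in her draft used that baseline.

I asked her to start by laying out stool scores, fecal dry matter, intake and weight change for each diet. Scores should sit around 3.5–4, where 1 is liquid and 5 is hard. Labs report mixed results, so she needs to verify whether her own control caused trouble.

If it did, the abstract should name diarrhea as the likely explanation and compare the tolerated kibbles with one another, using their assayed resistant starch. Dividing fatty acids by the dry matter fraction corrects dilution but won't repair the control. I warned her that the remaining differences may be slight, even across a fourfold span of low concentrations, although higher doses might still help.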